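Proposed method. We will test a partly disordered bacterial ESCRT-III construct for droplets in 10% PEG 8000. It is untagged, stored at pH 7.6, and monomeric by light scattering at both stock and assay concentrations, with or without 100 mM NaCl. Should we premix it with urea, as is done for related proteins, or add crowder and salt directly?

Comments. This family often purifies as barrels, which raises the question of whether the flexible regions are accessible. Large assemblies probably tie up such regions, so that crowding yields aggregates and conceals an ability to condense. That requires an assembly to begin with, and this construct is already single chains. Urea would have nothing to dissociate and would weaken condensation, so take the direct route.

1. Prepare 64 µM protein in 20 mM HEPES at pH 7.6.
2. Add an equal volume of buffered 20% PEG and 200 mM NaCl.
3. Read turbidity at five minutes, and look for spheres by microscopy at fifteen, beside a buffer-only sample.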